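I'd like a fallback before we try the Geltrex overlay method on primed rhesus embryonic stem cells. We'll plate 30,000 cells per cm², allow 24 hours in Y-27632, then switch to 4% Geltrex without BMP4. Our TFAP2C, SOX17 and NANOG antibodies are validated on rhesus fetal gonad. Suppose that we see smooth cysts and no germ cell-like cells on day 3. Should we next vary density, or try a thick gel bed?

Antibody cross-reactivity would ordinarily be the first concern in a monkey, but your gonad validation covers it. I notice instead that both fallbacks alter the culture's physical arrangement while preserving the recovery period before induction. Stem cells need not stand still during recovery. If their response depends on when a cue comes, you can vary many other conditions and get the same wrong tissue each time.

For you, the unchanging element would be a day without overlay. In human cells, that delay gives epiblast-like or amniotic cysts with no germ cell-like cells, and neither densities of 20,000 to 50,000 per cm² nor gel beds up to 100 µm rescue it. You could spend weeks on those adjustments and wrongly decide that the method cannot work in rhesus.

I would move the overlay first. Human cells covered about 2 hours after seeding form germ cell-like cells together with amnion-like cells. We don't understand this dependence, so whether rhesus shares it needs testing.

Seed sister wells from one suspension and start the cold-mixed 4% Geltrex at 2, 12 or 24 hours. Put 10 µM Y-27632 in the two earlier overlays, and remove it from every well 24 hours after seeding, so that inhibitor exposure is equal. Renew the matrix daily, and on day 3 count triple-positive cells as a fraction of all cells. If rhesus follows the human pattern, the 2-hour wells should contain clusters that the 24-hour wells lack.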